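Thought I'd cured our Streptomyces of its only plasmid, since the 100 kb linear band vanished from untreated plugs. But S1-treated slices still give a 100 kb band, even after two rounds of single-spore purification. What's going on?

Most likely the strain still carries a 100 kb plasmid, but a circular one. Large circles can stay in or near the well until S1 linearises them. Either your plasmid circularised by losing its telomeres, as Streptomyces linear plasmids can, or a second, circular plasmid was always hidden under the linear band. In that case, the parent would have shown just one band with or without S1.

PCR the parent and derivative for internal and terminal regions of the linear plasmid. Retained internal markers with missing ends suggest circularisation, which you can confirm by sequencing an outward-primed product across the junction. If all markers are gone, you probably cured it and uncovered another plasmid. Long-read sequencing of both strains should settle either case, as long as you follow up every unplaced contig.

More spore purification alone is unlikely to help. Try protoplast regeneration or growth at elevated temperature, and screen by S1 gels and internal PCR specific to the remaining plasmid.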